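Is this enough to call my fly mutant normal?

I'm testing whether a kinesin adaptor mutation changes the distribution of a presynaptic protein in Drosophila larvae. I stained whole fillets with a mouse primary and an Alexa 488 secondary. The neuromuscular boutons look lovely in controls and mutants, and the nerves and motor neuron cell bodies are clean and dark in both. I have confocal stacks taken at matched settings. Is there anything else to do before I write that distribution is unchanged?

Best answer: Your control nerves are dark, although the protein presumably travels along them. A stain that shows nothing there in controls cannot reveal a loss there in mutants. Impaired transport may also deliver enough protein to light up boutons, so your comparison leans toward "unchanged."

Repeat it with tyramide amplification to look for the sparse pool. Following the primary, try this:

1. Give five 30-minute washes in PBS with 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse, and block again.
3. Leave in biotinylated anti-mouse, 1:250, overnight at 4°C, then repeat the washes.
4. Combine avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100 in azide-free block. Let them stand for 20 minutes, then apply for 25.
5. Do at least four 5-minute washes.
6. Add fluorescent tyramide, 1:50 in prewarmed amplification buffer, for 20 minutes.
7. Stop in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash several times in it.
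8. Mount in antifade and take roughly 0.8 µm confocal sections through the nerves and cell bodies.

Work on wild type first. Vary antibody dilution and development time until the faint pool stands clear of background while the reaction is still rising, then use those conditions for every genotype. Keep your Alexa stain in parallel for boutons, and score each compartment separately.

Background gets amplified too. Check that cytoplasmic staining falls in larvae deficient in your protein, and leave out the primary to expose secondary binding or endogenous biotin and peroxidase. If you amplify another target, first inactivate the peroxidase and block avidin and biotin.

The signal is nonlinear and blurs fine puncta, so avoid fold changes and vesicle counts. Support for this approach is qualitative and comes from another tissue, which makes your own comparison of the two stains important.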